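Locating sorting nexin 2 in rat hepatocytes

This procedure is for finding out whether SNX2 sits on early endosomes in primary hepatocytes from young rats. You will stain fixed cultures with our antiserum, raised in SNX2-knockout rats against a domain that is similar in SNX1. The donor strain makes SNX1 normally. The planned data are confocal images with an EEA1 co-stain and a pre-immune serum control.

Fluorescence shows where antibodies bind, whichever protein they bind to. Serum from a knockout can recognize a paralog that the donor makes, so self-tolerance is no guarantee of specificity. This is known for mouse GGA3 serum, which binds GGA1 on denaturing blots. For sorting nexins and fixed cells, you must test it yourself.

1. Blot these hepatocytes beside an SNX2-rich tissue and probe for each family member. Expression in another species, tissue or age is no substitute. Run 2–8 ng of purified standards beside 25 µg of lysate, adjusting to bracket the signals. If SNX2 is scarce, a paralog could supply nearly all the staining. If it is undetectable, try cells that express it well.

2. Identify the bands in a tissue expressing both proteins, to learn what the serum binds. The SNX2 band disappears in its knockout. One that remains there, fades in an SNX1 heterozygote and disappears in the SNX1 knockout is SNX1.

3. Stain wild-type and SNX2-null hepatocytes identically. This step matters most, because whatever remains is not SNX2. EEA1 overlap cannot separate two endosomal proteins, and pre-immune serum lacks the antibodies produced by immunization. Knockdown is second best because it leaves some protein.

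4. Blot the null or knockdown cells to confirm unchanged paralog levels, since losing a cross-reacting paralog would also dim the image.

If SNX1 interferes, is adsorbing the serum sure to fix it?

No. It is the first thing to try, and only retesting will tell you whether it worked.

5. If there is interference, adsorb against purified SNX1 and repeat steps 1–4. Unadsorbed serum remains usable for blots with separate, assigned bands.

Record SNX2 as endosomal only when staining vanishes in null cells that keep their paralogs. Otherwise, record that the serum labels endosomes and list the expressed paralogs as possible sources.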